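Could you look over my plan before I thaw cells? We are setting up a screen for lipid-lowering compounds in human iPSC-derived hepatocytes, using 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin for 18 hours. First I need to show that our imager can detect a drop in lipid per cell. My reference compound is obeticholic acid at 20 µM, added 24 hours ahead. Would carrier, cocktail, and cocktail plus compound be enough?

Yes, those three groups will do. That much palmitate causes trouble when you probe ER stress dependence with a chaperone such as TUDCA, whose rescue can vanish at high loads. Your reference is an FXR agonist that remains effective in the full cocktail, so keep the recipe and its strong signal. Pretreat as planned, match solvent and albumin, run at least triplicate wells, and compare lipid per cell with the cocktail group. Expect a large decrease. Check that nuclear counts hold steady, repeat on another batch of your cells, and start screening.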